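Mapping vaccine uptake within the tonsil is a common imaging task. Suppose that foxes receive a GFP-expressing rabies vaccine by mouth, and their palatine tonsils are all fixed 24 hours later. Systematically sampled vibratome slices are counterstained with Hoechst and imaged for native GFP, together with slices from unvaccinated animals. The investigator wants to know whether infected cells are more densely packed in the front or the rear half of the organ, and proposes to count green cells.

Counting green cells is appropriate here. GFP becomes a misleading marker in fox tonsils from about the second day, when viral nucleoprotein accumulates and some strongly stained cells have no detectable reporter. A series extending into that period needs infection defined by nucleoprotein staining. These tonsils were all fixed on day 1, when the markers coincide, and both halves share the same interval since vaccination.

Set a fluorescence threshold from the unvaccinated slices and keep acquisition settings constant. Define the boundary between front and rear before inspecting the signal. Survey both halves in tiled overviews, taking care to include the surface epithelium, and collect stacks through the foci. Count each nucleated GFP-positive cell once, excluding autofluorescent debris.

For each half, divide the count by the entire volume surveyed, including fields with no foci. Infection is patchy, so measuring only bright fields would inflate the density. Compare front with rear within each fox, treating the animal as the unit of replication, and report the result as the distribution of infected cells at 24 hours.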